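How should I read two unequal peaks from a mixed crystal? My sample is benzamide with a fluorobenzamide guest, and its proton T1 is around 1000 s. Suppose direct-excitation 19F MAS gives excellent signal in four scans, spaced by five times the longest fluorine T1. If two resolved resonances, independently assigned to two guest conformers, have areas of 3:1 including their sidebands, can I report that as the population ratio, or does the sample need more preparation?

Yes, that would mean about 75% of one conformer and 25% of the other. Slow proton relaxation becomes a problem when you need thousands of scans, as with weak 13C CP-MAS peaks. That is when a trial of dry milling with CuCl2 may be worthwhile. Your fluorine spectrum needs only four scans, and the delay allows essentially full recovery, so the areas reflect the populations. Milling would merely risk altering them. Keep the powder untreated and report 3:1 with your integration uncertainty.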